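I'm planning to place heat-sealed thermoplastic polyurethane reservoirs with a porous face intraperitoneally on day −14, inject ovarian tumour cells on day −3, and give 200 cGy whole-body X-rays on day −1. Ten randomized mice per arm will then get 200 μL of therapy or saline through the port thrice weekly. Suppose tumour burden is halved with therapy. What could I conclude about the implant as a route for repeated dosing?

Let's begin with what changes when we add an implant to a conditioning protocol designed for animals alone. We are assuming that the polymer and its heat seal tolerate the X-rays, since a weakened seam could burst on injection. Radiation can cut or crosslink polyurethane chains, but meaningful mechanical changes generally take tens of kilograys or more. Our 200 cGy is 2 Gy, over ten thousand times below a typical 25 kGy sterilization dose. The seal is the same polymer, so we can dismiss that concern.

Next, ordinary intraperitoneal dosing relies on liquid entering the cavity freely. Our porous face will have spent two weeks acquiring protein and some fibrous tissue before dosing begins, which could slow outflow. But if it blocked delivery from the start, we would struggle to explain halved tumour burden. Partial narrowing later remains possible, and limits what we can say about each individual dose. Recording injection resistance and flushing dye through at necropsy would show whether the devices stayed open.

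Could surgery or the implant itself change tumour growth? It could, but both randomized arms have the same device, irradiation and 200 µL injections. Those shared effects don't account for a difference between therapy and saline.

So, provided the halving is clear against the variation between mice, we can conclude that repeated dosing through the implant delivered enough active therapy to reduce tumour burden in this model over the period tested. That supports it as a workable route for thrice-weekly treatment, and the plan is sound for that purpose. It doesn't establish that every dose arrived in full, or that the implant matches or beats needle injection. For that comparative claim, we would add an arm receiving the same therapy by intraperitoneal needle on the same schedule.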